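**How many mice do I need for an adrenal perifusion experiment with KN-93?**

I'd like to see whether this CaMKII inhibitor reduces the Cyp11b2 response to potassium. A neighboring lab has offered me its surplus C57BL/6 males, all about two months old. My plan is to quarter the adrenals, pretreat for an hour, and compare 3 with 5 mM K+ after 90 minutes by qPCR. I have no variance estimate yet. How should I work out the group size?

**Best answer:** Get female mice before you calculate anything. Under your conditions, female fragments roughly double their Cyp11b2 mRNA, while male fragments are expected to stay around 1.0-fold. No sample size can reveal inhibition of a response that isn't there.

Next, run a vehicle-only pilot in eight-week-old females. Feed them a diet with less than 0.02% potassium overnight. It isn't known whether you can skip that, so keep it in. Stimulate all four pieces of one adrenal and leave the opposite adrenal at 3 mM. The difference in reference-normalized Ct between them is that mouse's ΔΔCt, and you should see a shift of about one cycle.

For 80% power, use roughly n = 16s²/d² mice per group, where s is the pilot's standard deviation and d is the difference you want to detect in cycles. Complete blockade corresponds to d of about 1, and detecting half a cycle takes four times as many animals.

The case against males isn't extensive, so you could use the free ones to explore longer or stronger stimulation. Run females beside them as positive controls, and don't pool the results.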